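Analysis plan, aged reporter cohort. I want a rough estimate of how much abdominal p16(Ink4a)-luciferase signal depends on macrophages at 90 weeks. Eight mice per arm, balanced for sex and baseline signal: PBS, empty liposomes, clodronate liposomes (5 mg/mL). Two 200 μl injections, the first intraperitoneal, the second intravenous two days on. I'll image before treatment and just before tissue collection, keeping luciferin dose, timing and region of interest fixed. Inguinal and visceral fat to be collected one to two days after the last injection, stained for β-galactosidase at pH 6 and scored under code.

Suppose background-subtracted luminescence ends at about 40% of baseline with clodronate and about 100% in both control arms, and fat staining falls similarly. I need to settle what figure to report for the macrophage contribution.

Your empty-liposome arm matches the lipid load and injections, leaving clodronate delivery as the main difference. That could mislead if senescent stromal cells also swallowed the liposomes and died. However, killing requires substantial uptake, which strongly favours professional phagocytes, and released clodronate enters cells poorly and clears quickly. Stromal killing would have to supply a sizeable part of the loss to shift a rough estimate, which is unlikely. The parallel fall in staining fits, since macrophages can be β-galactosidase positive at pH 6.

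Comparing each mouse with its own baseline cancels pigmentation and tissue depth, provided these stay constant. Clodronate could cause some weight loss or alter luciferin absorption in that arm alone, but an effect approaching 60% within days is improbable, and it would not explain the staining, which is independent of light output.

Report that roughly 60% of the abdominal signal is macrophage-dependent, as measured by clodronate depletion, calculated as 1 − 40/100 against empty liposomes. Depletion is rarely complete, so the remaining 40% may include surviving macrophages. The figure describes dependence of the signal, and does not count the fraction of cells that are senescent.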